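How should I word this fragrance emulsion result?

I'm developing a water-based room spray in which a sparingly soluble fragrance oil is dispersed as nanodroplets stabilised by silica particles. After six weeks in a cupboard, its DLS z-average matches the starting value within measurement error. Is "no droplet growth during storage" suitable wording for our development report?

Not yet. Slightly soluble oils can migrate into larger droplets, and the z-average may miss the resulting broadening. Follow a batch from preparation onwards by weekly analytical centrifugation, which separates droplets by size. Overlay the volume-weighted distributions, checking especially for increased width, a coarse tail or a second population beyond replicate variation. Meanwhile, see whether your DLS polydispersity clearly climbed, as that indicates broadening. This behaviour is known from a few copolymer-stabilised emulsions, so your silica system needs its own check. Until then, write "z-average unchanged, extent of coarsening undetermined".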